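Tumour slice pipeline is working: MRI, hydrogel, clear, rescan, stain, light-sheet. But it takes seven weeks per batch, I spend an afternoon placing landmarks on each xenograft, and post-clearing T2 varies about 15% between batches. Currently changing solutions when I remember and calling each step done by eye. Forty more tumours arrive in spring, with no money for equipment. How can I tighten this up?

Start with a fixed schedule and measured endpoints, since inconsistent clearing and washing are the likeliest sources of your T2 spread.

- Standardise slice thickness, fixation time and gel recipe. Halving thickness can cut diffusion-limited steps up to fourfold, if your analysis allows it.
- Change solutions every Monday, Wednesday and Friday, using at least 20 tissue volumes, constant temperature and shaking.
- Photograph slices over a backlit grid at fixed exposure. Stop clearing when transmission plateaus across two changes.
- Wash out SDS warm, then equilibrate in PBS. Scan one batch repeatedly to find when T2 settles, and adopt that wash time.
- Cleared slices can stay swollen in PBS, and extra water lengthens T2. Plot T2 against volume change from your existing scans to see whether swelling explains some of the spread.
- Bring samples to scanner temperature and include a sealed reference vial and blank gel. Variation in the vial implicates temperature or acquisition, while variation in the gel alone implicates processing.
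- Replace manual landmarks with affine then deformable registration in elastix or ANTs, both free. Use the post-clearing MRI as the bridge to downsampled autofluorescence, and validate against your existing landmarks. Cutting an asymmetric notch makes orientation easy.

Trial this on a few spare slices before spring, then run five overlapping batches of eight, a week or two apart. Mix experimental groups within batches and include a slice from one reference tumour in each, so any remaining drift is measurable.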